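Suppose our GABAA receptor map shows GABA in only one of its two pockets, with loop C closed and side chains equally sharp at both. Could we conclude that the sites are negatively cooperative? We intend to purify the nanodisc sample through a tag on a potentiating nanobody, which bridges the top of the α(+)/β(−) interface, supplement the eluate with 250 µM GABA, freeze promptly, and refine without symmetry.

Most people would first blame poor local resolution, but equally sharp side chains would answer that. I am more concerned that a partner stabilising the filled state is attached before there is anything to fill it. A site that closes early may admit ligand so slowly that a snapshot reflects the sample's history more than its affinities.

Your purification handle is such a partner. It touches one β subunit, and probably tips it so that loop C shuts on the far side. The other pocket would fill normally, and you would credit the difference to one GABA molecule discouraging a second.

So that map wouldn't establish negative cooperativity. A potentiator bound beforehand can apparently keep normally saturating agonist out of the contacted subunit's pocket without going near its entrance, though the support for this is limited. Check whether the vacant pocket's loop C belongs to the β that the nanobody touches. Then purify receptor by another tag and make matched samples, one with GABA first and one with nanobody first, recording the incubations. Compare the pockets at a single contour within each map. A closed pocket that is vacant only with nanobody first supports kinetic exclusion. Pursue negative cooperativity or competition if it is vacant in both orders.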